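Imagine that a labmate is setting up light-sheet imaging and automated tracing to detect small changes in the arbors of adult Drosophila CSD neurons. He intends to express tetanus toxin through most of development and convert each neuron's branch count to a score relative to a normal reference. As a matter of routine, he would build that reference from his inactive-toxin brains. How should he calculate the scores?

His reference may not be normal. There is thin evidence that the inactive toxin slightly alters branching in this cell, and nobody knows why. Any shift it shares with the active toxin would vanish from his scores.

He should rear flies with only the same driver and reporter alongside the others, and trace everything blind with identical settings. For each neuron, he should calculate 100 × (count − reporter-only mean) / reporter-only mean. He should keep the inactive group, score it this way too, and report all three group differences with confidence intervals.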